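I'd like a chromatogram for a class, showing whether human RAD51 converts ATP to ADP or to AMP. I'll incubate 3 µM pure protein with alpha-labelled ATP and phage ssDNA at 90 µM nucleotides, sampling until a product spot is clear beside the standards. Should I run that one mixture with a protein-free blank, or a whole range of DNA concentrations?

Your activator is abundant, and a response can weaken once its stimulus passes a certain level. Vessels cultured on chips, for example, carry fluid unreliably when given too much medium from tumour cells, probably because they are overstimulated. RAD51 likewise runs more slowly at your 30 nucleotides per protomer than near three, and excess DNA can make wild type pass for a variant with roughly half its activity.

For that to mislead you, however, your conclusion must depend on a rate. Yours depends on where a spot migrates. A slowed enzyme makes the same product, and you will be sampling until it is visible, so a DNA series would add nothing. Run the single mixture with its blank, and match the new spot against the ADP and AMP standards.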